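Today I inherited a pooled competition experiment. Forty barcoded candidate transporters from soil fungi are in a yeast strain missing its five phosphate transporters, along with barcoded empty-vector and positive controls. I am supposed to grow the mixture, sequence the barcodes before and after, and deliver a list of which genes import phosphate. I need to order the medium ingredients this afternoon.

The usual first move would be selection on inorganic phosphate alone, but weak transporters that cannot meet the full demand could vanish alongside the empty vector. I will preculture with 1 mM glycerol-3-phosphate to sustain every clone, wash, and starve for four hours. Then I will run 0, 0.1, 1 and 10 mM phosphate with and without that supplement. Phosphate-dependent enrichment over empty vector is my signal, and no gene gets rejected until I have read both series. Evidence for the supplement is thin, so I will retest hits individually.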